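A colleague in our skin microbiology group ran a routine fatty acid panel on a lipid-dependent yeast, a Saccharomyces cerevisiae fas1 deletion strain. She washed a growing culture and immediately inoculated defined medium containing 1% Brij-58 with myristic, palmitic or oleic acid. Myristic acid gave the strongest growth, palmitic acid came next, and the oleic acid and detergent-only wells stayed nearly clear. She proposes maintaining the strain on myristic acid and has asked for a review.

Most people would first subtract the blanks, rank the curves and pick the best supplement, and that is the right course here.

Clear wells in Brij-58 are misleading when the cells are lipid-starved Malassezia furfur or M. pachydermatis. Those yeasts fail in that detergent even with acids that they use efficiently in 1% Tergitol NP-40. Her strain, however, is an S. cerevisiae fatty acid synthase mutant, for which Brij-58 is an established carrier. Its growth on two of the acids confirms that delivery works, and a preference for myristic acid is expected. She has no reason to change detergents.

She can finish the job as follows.

1. Subtract from each curve the readings of cell-free medium containing the same supplement.
2. Look at the palmitic acid wells under a microscope to confirm that the turbidity comes from cells, because saturated chains of 16 or more carbons can aggregate.
3. Use the detergent-only wells as the baseline. Their lack of growth shows that little lipid came across with the inoculum.
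4. Estimate each growth rate from the slope of the natural logarithm of corrected optical density against time during exponential growth, and compare final densities too.
5. Confirm the order with cultures from independent colonies, keeping the inoculum and fatty acid concentration equal across supplements.
6. Prepare the maintenance medium with myristic acid at the concentration tested and the same 1% Brij-58.

She should keep transferring the cells promptly after washing. Synthase mutants of this yeast can lose about 99% of their viability within eight hours without fatty acid, so adding a starvation period would damage the experiment.

The oleic acid result can be recorded as little or no growth on that acid alone under these conditions. Her choice of myristic acid is sound, and she should go ahead.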